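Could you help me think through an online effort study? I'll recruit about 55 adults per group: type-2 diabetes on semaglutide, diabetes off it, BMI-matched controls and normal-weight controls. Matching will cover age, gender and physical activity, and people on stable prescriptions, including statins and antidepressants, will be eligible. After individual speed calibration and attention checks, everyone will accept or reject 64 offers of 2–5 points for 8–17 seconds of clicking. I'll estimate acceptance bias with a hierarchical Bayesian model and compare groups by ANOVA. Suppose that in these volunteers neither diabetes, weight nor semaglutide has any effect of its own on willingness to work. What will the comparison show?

Your final number begins with who volunteers, and matching leaves medication and mood free to differ. Antidepressants, or the depression behind them, could lower willingness to work and will probably be commoner in the diabetes groups. As a rough estimate, an excess of 15 percentage points among users, combined with a sizeable effect of 0.4 standard deviations, shifts a group mean by only 0.06. With 55 per group, a pairwise difference needs to be near 0.4 to reach significance. Statins will be more unevenly distributed, but their average effect on fatigue is small, and brief clicking makes little muscular demand.

Next, willingness has to pass through the hand. Neuropathy or stiffness could make clicking harder, but individual calibration removes most of the speed difference, and attention checks remove people who are not engaging. Residual discomfort would have to be substantial and widespread to move a group mean.

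The 64 choices then become an estimate of bias, with some variation assigned to effort and reward sensitivity and some lost to shrinkage. Fitting each group under its own prior could pull individuals towards chance group differences and make the ANOVA overconfident. A common prior avoids this, as does testing the group contrast within the model.

Under your supposition, expect similar acceptance bias across all four groups and a nonsignificant ANOVA, apart from the usual false-positive chance of about 5% with a common prior. Record medication for a sensitivity analysis, but admitting people on stable prescriptions is unlikely to create an apparent diabetes effect.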